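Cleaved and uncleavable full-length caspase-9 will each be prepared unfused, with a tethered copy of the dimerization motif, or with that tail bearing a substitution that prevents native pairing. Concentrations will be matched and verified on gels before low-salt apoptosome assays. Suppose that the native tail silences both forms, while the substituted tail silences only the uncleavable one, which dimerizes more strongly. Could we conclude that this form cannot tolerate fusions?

Unequal enzyme input is the usual worry, but the verified concentrations dispose of it. Less secure is the assumption that a slightly altered component does nothing. Such alterations commonly reduce an activity without ending it, and abundance or sensitivity makes up the difference. In flies reared at 25°C, a gene knockdown held "off" by a drug-stabilised repressor still runs enough to impair the emerging adults.

Here the substitution is the incomplete brake, and the tether provides abundance. The tail also faces an intact site, whereas a mutant dimer is damaged on both sides. For illustration, at an effective concentration of 10 mM, weakening the dissociation constant from 10 µM to 1 mM leaves about 90% of sites capped. The apparent intolerance is therefore probably residual binding, and accepting it would mean abandoning a valid block.

A mutation that prevents pairing can leave a tethered motif fully inhibitory, and the stronger dimerizer may clasp it more tightly instead of competing it away. To decide, scramble the motif so that its contacts fall out of register, keeping composition and linker. Assay this on the uncleavable form with the same activator and buffer, expecting activity equal to unfused enzyme. Should it inhibit, try another scramble and the bare linker before blaming fusion.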